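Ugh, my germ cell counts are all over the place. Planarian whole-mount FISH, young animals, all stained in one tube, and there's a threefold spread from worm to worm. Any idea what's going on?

Most likely it's real variation in size and developmental stage. Germ cell numbers climb quickly in young planarians, and even worms of the same age can differ a lot. Sharing a tube rules out most reagent differences, though not uneven penetration.

- Check size first by plotting counts against body area from your existing images. If they track together, adjust for area, and next time match length, hatch date and feeding.
- Uneven permeabilization is next, especially if low-count worms look dim or lose signal with depth. Keep animals moving freely during mucus removal, fixation and proteinase K, and add a control probe in another channel.
- Imaging or scoring could be responsible if stacks miss part of the depth or clusters are crowded. Recount a few blind, scoring DAPI nuclei surrounded by signal.
- Your marker may include other cells. Tally dorsolateral and head signal separately. If you're using nanos in sexual S. mediterranea hatchlings, many positive cells beside the brain are probably somatic, so count only those that also express piwi-1.

Comparing left and right sides is a handy shortcut. If they agree within brightly stained worms, the spread is probably biological, whereas lopsided counts suggest staining or mounting.

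For the next run, use 10 to 12 size-matched animals hatched within a day of each other. If the spread survives that, accept it and use it to set your sample size.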